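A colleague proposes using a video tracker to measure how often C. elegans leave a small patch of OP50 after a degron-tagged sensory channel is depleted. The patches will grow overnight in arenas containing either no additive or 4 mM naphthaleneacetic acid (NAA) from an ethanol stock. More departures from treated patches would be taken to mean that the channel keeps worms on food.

The tracker could end up measuring patch quality, because worms leave sparse food more readily. At this dose, OP50 grows worse with NAA or natural auxin (IAA) delivered in ethanol than with NAA's potassium salt, K-NAA, delivered in water.

Before the main recordings, track tagged and untagged animals on K-NAA, IAA and each one's matched solvent control. These auxins can yield different phenotypes and neither is dependably better, so unchanged behavior on one settles little. I recommend rebuilding the plan around 1 mM K-NAA, with that comparison as its first session.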